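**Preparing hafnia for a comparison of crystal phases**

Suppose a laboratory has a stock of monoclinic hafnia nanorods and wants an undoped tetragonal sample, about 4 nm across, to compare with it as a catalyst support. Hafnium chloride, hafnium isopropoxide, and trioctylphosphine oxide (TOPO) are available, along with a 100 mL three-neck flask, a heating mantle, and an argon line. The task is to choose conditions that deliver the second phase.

The conventional procedure mixes the reagents at low temperature and ramps to 340 °C, but this would simply produce more monoclinic rods. Nucleation is thought to begin during the ramp, under conditions that favor elongation. Introducing the precursors into fully heated TOPO bypasses that stage and gives rounded crystals whose surface energy appears to stabilize the tetragonal form.

Combine 2 mmol of each precursor as dry powders in a glovebox and seal them for transfer. Heat 10 g of degassed TOPO alone to 340 °C under argon. Behind a shield, with the flask vented into the hood, pour the powder in all at once against an argon counterflow while stirring strongly. Addition at 390 °C preserves the phase and reduces the size slightly. Hold for two hours as a starting point, cool to about 80 °C, and wash with acetone.

Identify the product by X-ray or wide-area electron diffraction, bearing in mind that tetragonal and cubic hafnia are hard to distinguish at this size. Keep the electron dose low, since high-resolution imaging can itself turn the dots monoclinic.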